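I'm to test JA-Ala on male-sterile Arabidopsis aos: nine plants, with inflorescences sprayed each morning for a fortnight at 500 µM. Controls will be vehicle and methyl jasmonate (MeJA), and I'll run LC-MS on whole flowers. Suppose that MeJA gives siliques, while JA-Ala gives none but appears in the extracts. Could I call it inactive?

I'd be dosing a surface and scoring something buried. An agent stopped on the way gives the same blank as one that does nothing. Nematode larvae, for instance, can look negative in antibody staining just because their cuticle is insufficiently digested.

My buried targets are anthers in closed buds. Volatile MeJA probably gets in where polar conjugates don't, and an extract pools anthers with everything around them. I could be discarding an active compound.

So I could conclude nothing. Even JA-Ile, the known hormone, essentially fails as a spray. I'll first try 500 µM JA-Ile on at least six plants, with both controls. Assuming that fails, I'll explore placing it inside buds, which is unproven, and test JA-Ala only by a route that works for JA-Ile.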